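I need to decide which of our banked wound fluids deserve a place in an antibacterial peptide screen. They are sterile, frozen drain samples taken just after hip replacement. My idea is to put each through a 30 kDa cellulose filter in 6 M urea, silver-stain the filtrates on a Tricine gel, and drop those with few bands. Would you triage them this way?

That would risk discarding useful samples. Acute wound fluid gives few bands in urea alone, and gives more bands and mass spectrometry identifications when RapiGest is added before filtration.

Mix 100 µL of each fluid with 300 µL of fresh buffered 8 M urea, with RapiGest at 0.05% final concentration. Leave it for 30 minutes at room temperature, filter, and compare equal volumes on the gel. Choose your samples from those lanes, and re-extract any fluid with a faint urea-only lane this way before you drop it.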